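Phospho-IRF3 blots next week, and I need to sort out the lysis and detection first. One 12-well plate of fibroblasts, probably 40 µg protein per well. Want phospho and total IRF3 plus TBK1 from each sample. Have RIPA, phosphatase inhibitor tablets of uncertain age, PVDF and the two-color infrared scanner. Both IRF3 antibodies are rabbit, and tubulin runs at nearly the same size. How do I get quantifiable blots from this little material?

Run each lysate on duplicate gels at about 15 µg per lane, one for phospho-IRF3 and one for total IRF3, and normalize to a total protein stain instead of tubulin. That avoids both antibody clashes and any stripping, and 40 µg covers it.

- Buy fresh phosphatase inhibitors, or supplement the RIPA with 10 mM sodium fluoride, 1 mM activated orthovanadate and 10 mM beta-glycerophosphate. Add protease inhibitors too.
- Rinse with cold PBS, drain thoroughly, and scrape each well into 40 µL on ice, aiming for about 1 µg/µL. Leave for 15 minutes, spin cold for 10, and use 2 to 3 µL for a BCA assay.
- Heat each sample once in 4x sample buffer and load both 10% gels from that tube. Each lane needs to hold about 20 µL.
- Check that your PVDF is the low-fluorescence kind, since ordinary PVDF can glow at 700 nm. Stain and scan for total protein before blocking.
- Cut at about 70 kDa, leaving TBK1 (84 kDa) above and IRF3 (about 50 to 55 kDa) below. The spare upper strip can take phospho-TBK1.
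- Block in a TBS-based buffer without Tween, then incubate primaries overnight at 4°C, starting at 1:1,000 in 5% BSA in TBST. Use the 800 nm secondary at about 1:15,000, with 0.01% SDS to reduce background.

Normalize each band to its own lane's total protein, then divide phospho by total IRF3. Include any upshifted IRF3 in the total, since phosphorylation slows its migration.

This week, try a spare positive control, such as cells transfected with poly(I:C) for 2 to 4 h, at 5, 10 and 20 µg to check sensitivity and linearity. If phospho-IRF3 is faint, split the lysate 25 to 10 µg in its favor, or use HRP with a sensitive substrate for that strip. For regular use, a mouse total IRF3 antibody would put both signals on one blot.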